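A score that responds to two things will flatter any group rich in the irrelevant one. Psychologists, for instance, measure exploration by counting choices of the less valued of two options. Once the rewards are swapped, that option is usually the former favourite, so people with stubborn habits seem adventurous without exploring any more than others.

**Exercise.**

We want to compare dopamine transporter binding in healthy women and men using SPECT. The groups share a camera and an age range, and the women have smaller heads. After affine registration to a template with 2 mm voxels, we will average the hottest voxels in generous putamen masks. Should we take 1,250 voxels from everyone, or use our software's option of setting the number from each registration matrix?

**Solution.** The groups differ in a second trait that enters the calculation, and it could pass for the trait of interest. Head size acts here as habit does above. Registration enlarges small heads most, leaving their striata oversized, so 1,250 voxels cover only the brightest core. The women would gain a spurious advantage in binding.

Choose the second option, and check its formula. Striatal volume grows only as intracranial volume^0.4, so after registration it varies as DET^0.6, where DET is the determinant of the native-to-template affine matrix. Average round(1250 × DET^0.6) voxels per side. This removes much of the bias but not all, so plot the binding ratio against DET within each sex before interpreting a small remaining difference.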